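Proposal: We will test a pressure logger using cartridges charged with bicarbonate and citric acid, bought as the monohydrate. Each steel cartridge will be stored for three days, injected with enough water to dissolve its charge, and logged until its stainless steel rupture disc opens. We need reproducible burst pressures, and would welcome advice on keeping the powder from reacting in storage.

Review: Stabilizing a charge can slow it, so I checked whether the barrier changes while it waits. A barrier that loses strength when wet will yield to a slow charge at a lower pressure. That is probably why lacquered gelatin capsules, which admit little water and rely partly on the acid's own, burst about 60% lower when the acid is dried.

Your barrier, however, is stainless steel. It will not soften during a run, and opens at its rated pressure whether the gas arrives early or late. The injection also supplies all the water needed. Dry the acid in the ordinary way, weigh it afterwards, mix and fill in dry air, and keep the cartridges sealed until use.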